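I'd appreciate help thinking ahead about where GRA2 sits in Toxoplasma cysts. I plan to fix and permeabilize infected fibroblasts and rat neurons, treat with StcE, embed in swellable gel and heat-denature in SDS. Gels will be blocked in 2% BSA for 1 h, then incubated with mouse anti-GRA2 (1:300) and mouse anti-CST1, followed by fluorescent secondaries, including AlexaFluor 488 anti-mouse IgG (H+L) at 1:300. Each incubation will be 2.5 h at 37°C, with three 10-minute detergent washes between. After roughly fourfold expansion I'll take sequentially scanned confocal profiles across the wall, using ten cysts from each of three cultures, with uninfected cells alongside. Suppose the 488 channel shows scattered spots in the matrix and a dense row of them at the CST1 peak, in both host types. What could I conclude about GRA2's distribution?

Consider what an AlexaFluor 488 anti-mouse molecule meets as it diffuses into your gel. During the preceding incubation, mouse antibodies have bound both GRA2 and CST1. The secondary has 2.5 hours to find them and cannot tell them apart. Because it recognises heavy and light chains, even different IgG subclasses would not protect you. At the wall it meets a concentrated layer of anti-CST1, binds, and stays through the washes. Any other general anti-mouse secondary will likewise label both primaries.

This could account for the entire row at the CST1 peak, even if the wall contained no GRA2. Fourfold expansion dilutes epitopes roughly 64-fold by volume, so a continuous layer can easily look like separate spots. Sequential scanning cannot help, since the 488 dye is physically there. Uninfected cells contain neither antigen, and both host types would reproduce the same artefact.

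Secondary molecules could also aggregate or remain trapped after three short washes. That might add some scattered spots, but they should also appear outside cysts and in uninfected cells, and would hardly form a dense line along the wall. It is a minor concern beside the specific binding to anti-CST1.

You could conclude only that GRA2, CST1 or both are present at the labelled sites. GRA2 may really be at the wall, but this experiment would give that picture either way, and even the matrix spots could include CST1. Repeat with primaries from different species and cross-adsorbed secondaries, or with directly conjugated primaries. Subclass-specific secondaries would also work if the subclasses differ. The quickest check is to stain separate gels with each primary alone: I expect anti-CST1 alone to reproduce the 488 wall row, while anti-GRA2 alone will show where GRA2 actually sits.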